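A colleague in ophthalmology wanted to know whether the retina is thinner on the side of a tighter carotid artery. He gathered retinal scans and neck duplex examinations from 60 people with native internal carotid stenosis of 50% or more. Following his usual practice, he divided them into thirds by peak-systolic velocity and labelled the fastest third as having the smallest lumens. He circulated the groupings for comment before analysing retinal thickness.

Measure the total length of every stenosis and regroup the participants by an area estimate that includes it. From around 7 mm upward, longer lesions produce higher Doppler readings for the same lumen, contrary to what viscous drag suggests. The fastest third therefore probably mixes tight lesions with long, more open ones, which could blur a retinal association. At an identical 2.9 m/s, an 11 mm lesion implies about 4 mm² and a 23 mm lesion about 8 mm².

The revision should first remove participants with near-occlusion, dense calcification or at least 50% contralateral stenosis, for whom the relation is unestablished. For everyone else, length L should span the whole narrowed segment, in millimetres, on the diastolic view where it is longest. Two observers should show that they agree, as duplex is an unproven stand-in for angiography here.

Next, he should enter the highest peak-systolic and end-diastolic velocities, in m/s, into A = 0.31 × L/(PSV − 2.02) and A = 0.12 × L/(EDV − 0.63). Both return mm², and a wide gap between them warrants another look at the scan. Velocities at or below the subtracted constants are unusable, and those slightly above are unreliable. He should allow for a quarter or more of his sample dropping out. Any area beyond the normal distal lumen should be rejected, and lesions under about 7 mm should be noted separately because no length effect is evident there.

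Support from other laboratories is uneven, so he should seek patients with reference imaging for a local check. That means angiographic lengths, with areas from densitometry or intravascular ultrasound, since assuming a round lumen understates area substantially. After refitting velocity against L/A and revisiting the cutoff, he should confirm in separate patients that accuracy exceeds that of velocity alone and errors no longer follow length. His report should present the areas as noisy research estimates that cannot direct care by themselves.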